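Does a higher count always mean more cells? In mixed rat brain cultures, the lectin IB4 stains immune cells called microglia brightly when they are round, but may barely show them when they are branched. A treatment that rounds them can thus seem to multiply them. Any measurement tuned to one form risks confusing how much is present with how much is in that form.

**Worked case**

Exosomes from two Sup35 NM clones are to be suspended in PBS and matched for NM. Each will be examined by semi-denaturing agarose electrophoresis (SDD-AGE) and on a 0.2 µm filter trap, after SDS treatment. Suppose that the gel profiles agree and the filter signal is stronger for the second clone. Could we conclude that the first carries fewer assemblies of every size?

Both measurements favour one form, so a sample rich in other forms will seem poor. Large SDS-resistant aggregates correspond to the round cells, and the filter to the lectin. Small oligomers, like the branched cells, scarcely register, since they pass through the filter and dissociate or resolve badly on the gel. The first clone has less trappable material, but it could have many more oligomers.

Agreement by SDD-AGE does not exclude even a marked difference of this kind. Whereas the cells need only another stain, oligomers must be stabilised before lysis. Expose intact exosomes to 0.005% glutaraldehyde for 15 minutes at 37°C and quench with Tris. Then denature, run SDS-PAGE, blot, and compare the shares of monomer, discrete oligomers and larger material. Interpret any smear against exosomes carrying only soluble NM, which can produce one even though the corresponding lysate remains monomeric.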